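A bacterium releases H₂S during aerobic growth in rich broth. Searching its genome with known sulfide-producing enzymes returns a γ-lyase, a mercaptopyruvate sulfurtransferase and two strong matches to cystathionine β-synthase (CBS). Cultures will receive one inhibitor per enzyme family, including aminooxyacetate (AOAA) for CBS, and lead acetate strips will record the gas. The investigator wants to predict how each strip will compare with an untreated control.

A strip darkens only with sulfide that escapes the cells, so it reports N = P − C, production minus consumption. If an inhibitor removes a fraction p of production and a fraction c of consumption, then, to a first approximation:

ΔN = cC − pP.

Predicting a paler or unchanged strip assumes that cC is negligible. Yet bacterial CBS matches are often the cysteine synthases CysK and CysM, which consume sulfide by joining it to O-acetylserine. They need pyridoxal phosphate, the cofactor AOAA attacks. If the γ-lyase keeps working, p is small and ΔN is positive. AOAA then darkens the strip, even in rich broth.

Therefore, read each match's annotated reaction first, and predict a rise if they are cysteine synthases. Compare 50 μM AOAA with no treatment over about 20 hours, keeping control strips unsaturated and normalizing to cell density. A true sulfide-producing CBS, or a dose that also inhibits the γ-lyase, can reverse the sign.

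The evidence comes from *Shewanella oneidensis* alone, and CysK inhibition is inferred. Check that deleting cysK raises N, that complementation reverses this, and that AOAA adds little in the mutant.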